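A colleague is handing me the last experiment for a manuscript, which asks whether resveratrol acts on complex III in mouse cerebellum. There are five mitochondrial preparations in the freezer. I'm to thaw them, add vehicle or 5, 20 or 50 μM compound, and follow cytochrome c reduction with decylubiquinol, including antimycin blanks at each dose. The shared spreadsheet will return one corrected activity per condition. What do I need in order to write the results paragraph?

I need more than that spreadsheet returns. In thawed mouse brain mitochondria, corrected activity goes down at 50 μM resveratrol and doesn't at 5 μM. The drop seems to come from the blank speeding up while the total stays as high as before. From the corrected column alone I'd write "inhibits" without having shown it, however well matched my blanks were.

So first I'll add columns for the total rate, T, and the antimycin-insensitive rate, B, next to S = T − B. My opening runs will be vehicle and 50 μM, each with and without antimycin.

Next I'll subtract each preparation's own vehicle values to get ΔT, ΔB and ΔS, with confidence intervals over the five preparations. Because ΔS = ΔT − ΔB, I can say how much of the loss belongs to each rate. Then I'll fill in the lower doses and draw all three rates side by side on one absolute scale. That figure matters more than anything else I'll do.

At doses where B holds still, or both rates gain the same amount, ordinary subtraction is fine. If T drops while B holds, I have support for inhibition.

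Where B goes up and S goes down, I'll set up cuvettes without mitochondria, containing resveratrol plus cytochrome c, plus quinol, and plus both. A signal would prove a side reaction, which might still be covering for an inhibited enzyme. No signal would leave room for a bypass that depends on something in the mitochondria. If the manuscript uses ferricyanide anywhere, that assay needs an enzyme-free control too, as 25–50 μM resveratrol seems to drive NADH oxidation with it unaided.

Oxygen consumption is the independent readout I'd try first, though a bypass could reach that as well. For those doses I'll book the respirometer, and meanwhile write, "The antimycin-sensitive rate fell as the insensitive rate rose, leaving inhibition unresolved."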